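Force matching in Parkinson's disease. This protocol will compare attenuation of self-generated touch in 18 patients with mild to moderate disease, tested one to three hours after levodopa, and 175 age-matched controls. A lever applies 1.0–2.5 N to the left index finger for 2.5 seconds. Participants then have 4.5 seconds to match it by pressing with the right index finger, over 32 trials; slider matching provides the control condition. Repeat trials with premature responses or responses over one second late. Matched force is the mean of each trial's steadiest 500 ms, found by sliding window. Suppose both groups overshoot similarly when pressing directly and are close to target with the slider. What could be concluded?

The obvious reading is that attenuation of self-generated touch is preserved in these patients. Direct pressing feels weaker than the same force applied externally, so both groups press too hard. Accurate slider matching shows that they can perceive, remember and reproduce the target, which makes the overshoot specific to pressing on their own finger.

That reading could be undone if a motor problem produced an overshoot that masked a loss of attenuation. However, slowness and reduced force scaling would tend to make patients undershoot, and so would suggest a deficit where none existed. The forces are light, late starts are repeated, and at least 3.5 seconds remain to reach a plateau. Tremor largely averages out over the steadiest half-second. A motor error would have to run upwards, spare the slider and happen to match the missing attenuation in size, which is an unlikely combination.

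The patient sample sets the precision. With 18 patients and 175 controls, the 95% confidence interval for the group difference will extend roughly half a standard deviation either way, assuming similar spread. That can exclude a large loss while leaving room for a subtle one, so report the interval for the group difference in direct-minus-slider error.

The straightforward reading holds. Patients with mild to moderate Parkinson's disease, tested while on levodopa, attenuate self-generated touch to about the same degree as healthy people of their age.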